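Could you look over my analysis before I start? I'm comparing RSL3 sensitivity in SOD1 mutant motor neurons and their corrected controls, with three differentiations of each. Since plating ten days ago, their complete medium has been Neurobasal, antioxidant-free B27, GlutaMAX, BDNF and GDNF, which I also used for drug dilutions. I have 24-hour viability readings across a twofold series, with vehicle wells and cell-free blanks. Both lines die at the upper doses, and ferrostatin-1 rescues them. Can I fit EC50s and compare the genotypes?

Yes, go ahead. The ingredient I look for in motor neuron recipes is β-mercaptoethanol, because an added thiol can hide RSL3 killing even when the B27 lacks antioxidants. Reports of that effect are mixed, so check it with a side-by-side test if you ever adopt such a recipe. Your culture medium and dilutions have no thiol supplement, so there is nothing to remove and no extra arm to run.

1. Convert each reading to percent viability as 100 × (treated − blank) / (vehicle − blank), using vehicle wells from the same line and plate.
2. Fit a four-parameter logistic curve for each line in each differentiation, making sure that the doses cover both plateaus.
3. Compare log EC50 values, treating differentiations as the replicates and pairing those run together.
4. Report the fold difference with its confidence interval, and show the ferrostatin-1 rescue alongside it.

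Provided that plating densities were similar, a consistently lower EC50 in the mutant means that it is more sensitive to RSL3 under these conditions.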